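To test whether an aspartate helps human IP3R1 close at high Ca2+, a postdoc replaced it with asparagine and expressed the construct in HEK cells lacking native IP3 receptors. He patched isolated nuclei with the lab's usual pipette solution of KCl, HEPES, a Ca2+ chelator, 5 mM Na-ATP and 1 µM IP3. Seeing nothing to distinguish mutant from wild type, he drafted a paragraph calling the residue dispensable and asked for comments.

The telling detail is that the recipe contains 5 mM ATP and no magnesium. It is free ATP that adjusts the receptor's response to Ca2+, and cells hold most of theirs as Mg-ATP. This pipette supplies roughly thirty times the EC50 of about 150 µM. Such saturation can conceal an inhibition defect entirely, whichever IP3 dose is used, so the paragraph is premature.

He should make 100 µM Na-ATP, still Mg-free and with 1 µM IP3, his main condition. Peak activity should barely suffer, but the curve will move toward higher Ca2+. He therefore needs points from 0.05 to 300 µM, including 30 and 100 µM, and higher ones if wild type has not yet declined. Because ATP binds Ca2+, each new solution needs its free Ca2+ calculated and measured.

Extra mutant activity on the descending side, with normal activation, would indicate weakened inhibition. He should verify that at 10 µM IP3 and report 5 mM ATP alongside it. Support for this effect comes from a single site, so his residue may still prove dispensable.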